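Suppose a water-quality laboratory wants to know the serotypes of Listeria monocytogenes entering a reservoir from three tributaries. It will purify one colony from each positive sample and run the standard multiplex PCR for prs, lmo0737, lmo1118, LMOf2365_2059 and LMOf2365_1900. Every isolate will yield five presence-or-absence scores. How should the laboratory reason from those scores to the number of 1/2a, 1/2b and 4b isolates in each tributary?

Begin with what produces each observation. A band appears when its target gene is present. A serotype is defined by O and H antigens. The key works only while genes and antigens remain associated.

Next, write out the usual patterns. All carry prs. Typical 1/2a adds lmo0737, typical 1/2b adds LMOf2365_2059, and typical 4b adds both LMOf2365_2059 and LMOf2365_1900.

Now take LMOf2365_1900 away from the 4b pattern. What remains is the 1/2b pattern, and this is what 4b strains of ST782 show. Likewise, a 1/2a strain lacking lmo0737 and carrying LMOf2365_2059 shows those same two bands. Such strains exist, though they appear uncommon. Hence:

Isolates with the 1/2b profile = true 1/2b, 3b or 7 + misread 4b + misread 1/2a.

The gel supplies only the total. The share contributed by the last two terms isn't established, so they cannot be subtracted by formula. Nor can repeat PCR, repurification or an in silico search separate them, since each finds the same genes.

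It follows that the laboratory needs evidence beyond these five targets:

1. Record profile and serotype separately, leaving 1/2b provisional.
2. Accept isolates independently placed in an established 1/2b clone, such as ST5.
3. For the others, sequence the genome and use core-genome multilocus sequence typing to cluster each with references of known serotype, ignoring the PCR-serogroup output.
4. Alternatively, test the antigens by agglutination or ELISA. O antisera distinguish 4b from 1/2b, and H antisera distinguish 1/2a from 1/2b, so both are required. Include known controls of all three serotypes, and repeat if they fail.

These two routes agree, and both correct the error. Extra PCR targets might help, but they too can be gained or lost.

Finally, recount each tributary with the confirmed assignments, and report whatever remains unverified as "1/2b PCR profile, serotype unconfirmed."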